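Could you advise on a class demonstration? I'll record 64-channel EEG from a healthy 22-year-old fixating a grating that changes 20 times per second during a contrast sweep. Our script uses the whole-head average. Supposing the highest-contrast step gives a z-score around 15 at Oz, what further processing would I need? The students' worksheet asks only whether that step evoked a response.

You would need none. If the students were estimating contrast or orientation thresholds, I would have you reference to the mean of O1, O2, Oz, POz and Iz, which boosts z-scores and makes thresholds more consistent within a session.

Your worksheet only asks them to confirm a response, and a z-score around 15 would already be far beyond the 2.33 criterion. The whole-head average is fine for that. Run your existing script, show the 20 Hz peak at Oz, and with a score like that, have them answer yes.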